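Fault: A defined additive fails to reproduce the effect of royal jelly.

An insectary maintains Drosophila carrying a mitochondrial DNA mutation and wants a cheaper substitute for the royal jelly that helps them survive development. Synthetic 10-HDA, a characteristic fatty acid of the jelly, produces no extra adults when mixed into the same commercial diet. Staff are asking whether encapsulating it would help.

Repeat the feeding with and without nipagin, leaving the dose and formulation alone. Commercial diets often include this antifungal, so look for methylparaben or Tegosept on the label and obtain an otherwise identical diet lacking it. Nipagin can stress mitochondria, and that burden plus a mildly harmful synthetic preparation could cancel the rescue. Success with jelly does not exclude this, and encapsulation might address the wrong problem.

On each diet, compare no supplement, 10-HDA and jelly in mutant and healthy flies. Allow at least five independent vials of 25 first-instar larvae per combination. Keep food fresh and track mold and bacteria.

Calculate masking as (10-HDA survival − unsupplemented survival) without nipagin, minus the same difference with nipagin. Use vials to estimate uncertainty.

Accept the substitute for preservative-free use if it beats its matched control and compares adequately with jelly. Reduced survival in healthy flies warns of toxicity. Continued failure calls for work on purity, dose, uptake and combinations. Treat this as an inexpensive check, since masking has been demonstrated in only one fly mutant.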